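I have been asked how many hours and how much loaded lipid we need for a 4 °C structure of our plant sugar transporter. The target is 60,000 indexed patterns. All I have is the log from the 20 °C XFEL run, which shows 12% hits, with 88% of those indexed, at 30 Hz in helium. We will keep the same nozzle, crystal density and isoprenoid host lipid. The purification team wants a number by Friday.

Both quantities depend on indexed frames per collected frame. The log gives 0.12 × 0.88 = 0.106, implying about 5.3 hours. But copying that assumes an unchanged stream. Cooling can stiffen cubic phase so that it comes out wider and piles up under the pulses instead of detaching. The extra path might double our hits.

First, I need to confirm that our mixture stays cubic at 4 °C. Some isoprenoid lipids do, whereas monoolein can crystallize below about 17 °C. If ours crystallizes, this calculation is void.

Second, I need beam-on movies at both temperatures, because a bench test would understate the change. I will average dozens of widths at the interaction point and take the cold-to-warm ratio, r.

Third, assuming randomly dispersed crystals, the warm loading is λ = −ln(1 − 0.12) = 0.128 per shot. With r = 2 as a placeholder, the cold hit fraction is H = 1 − exp(−rλ), about 23%.

Fourth, I must allow for overlaps. The single-crystal share, −(1 − H)ln(1 − H)/H, drops from 94% to 88%. Scaling our indexing accordingly gives about 82%, so the overall yield still rises to roughly 0.19.

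Fifth, time in seconds is 60,000/(30 × yield), which comes to about three hours. Volume is that time multiplied by the flow rate we actually use cold. We would be far below the single-crystal optimum near 63% hits, so I would try multi-lattice indexing before any dilution.

Finally, I will inspect unindexed hits for overlaps and compare merges with equal pattern counts. Indexing far below my estimate would suggest false hits or damage. Sharp wide-angle rings would mean crystalline lipid or ice, while a diffuse 4.6 Å band shows only that the chains are fluid.

Support for this gain is thin. I will request material for 5.3 hours plus setup, flag three hours as plausible, and revise after a brief cold pilot.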